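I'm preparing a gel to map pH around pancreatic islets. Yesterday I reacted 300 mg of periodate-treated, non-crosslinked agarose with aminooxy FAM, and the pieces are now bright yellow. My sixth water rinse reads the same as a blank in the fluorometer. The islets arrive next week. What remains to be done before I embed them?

You still need to remove the unreacted FAM. Agarose releases it so slowly that a rinse can look blank while much of the gel's signal is unbound. Even weeks of soaking can leave enough to distort your maps.

Today, working in dim light with a solvent-resistant filter, reserve one piece and rinse the rest with 200 mL water, 300 mL acetone and 10 mL DMSO. Dissolve it fully in 40 mL DMSO, allowing about 90 minutes. Precipitate completely with acetone, filter, rinse with 200 mL acetone and soak overnight in another 400 mL.

Tomorrow, filter, rinse with 100 mL water and then 200 mL acetone, and begin two days of air-drying.

Next, recast at 1.5% from boiling water and measure fluorescence recovery after photobleaching. Watch several bleached 10 µm spots for 500 seconds, and one for 1–2 hours. The mobile fraction is (plateau − postbleach)/(prebleach − postbleach). Your reserved piece should recover, while the purified gel should not. If it does, repeat the solvent treatment before adding islets.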